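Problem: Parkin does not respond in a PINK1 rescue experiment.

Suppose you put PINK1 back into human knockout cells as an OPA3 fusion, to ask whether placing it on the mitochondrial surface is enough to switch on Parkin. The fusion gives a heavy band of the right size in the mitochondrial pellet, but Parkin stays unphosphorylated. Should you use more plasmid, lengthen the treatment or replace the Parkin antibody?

Likely cause: The fusion is inactive. In an inducible HEK293 line, PINK1 tethered by OPA3 is plentiful but produces no detectable phospho-Parkin or phospho-ubiquitin, with or without depolarization. Findings vary between labs, some of which see Parkin recruited, and other cell types are an open question.

Diagnosis: Look at phospho-Ser65 ubiquitin, since neither PINK1 abundance nor Ser228 autophosphorylation proves that substrates are being phosphorylated. Express your fusion, wild type, kinase-inactive D384A and the replacement below in your knockout cells. Give each vehicle or 10 µM CCCP for 3 hours. Prepare mitochondria in cold buffer with 200 mM chloroacetamide plus protease and phosphatase inhibitors, then probe for PINK1 and phospho-ubiquitin. Treated wild type should be positive and D384A negative. If your fusion signals, lower it to the depolarized wild-type level and accept it if the signal persists. Given your symptom, expect a blank lane.

Remedy: Replace a silent fusion with the HSP60 presequence, residues 1–27, followed by PINK1 111–581. Retain everything from Ile111, because later starts fail to activate, and repeat the Parkin experiment with CCCP.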